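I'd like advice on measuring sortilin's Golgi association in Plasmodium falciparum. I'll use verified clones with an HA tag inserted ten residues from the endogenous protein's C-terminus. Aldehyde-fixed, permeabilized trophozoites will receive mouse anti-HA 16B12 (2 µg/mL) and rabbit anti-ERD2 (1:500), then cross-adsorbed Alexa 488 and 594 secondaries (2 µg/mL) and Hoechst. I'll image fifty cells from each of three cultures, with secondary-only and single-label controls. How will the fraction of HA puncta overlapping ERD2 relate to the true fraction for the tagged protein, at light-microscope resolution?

The signal begins with sortilin expressed from its own locus, so overexpression should not push it into other compartments. The tag lies in the cytosolic tail, which is accessible after permeabilization, and 16B12 recognizes internal HA epitopes. Any effect of the insertion on trafficking would matter for comparison with native sortilin, but the quantity sought concerns the tagged protein itself.

Aldehyde fixation should retain this membrane protein in place. Some will be in the endoplasmic reticulum or in carriers too faint to count, and any that loses its tail will go unseen. These pools would affect an estimate of the fraction of molecules in the Golgi, but have little bearing on the fraction of visible puncta overlapping ERD2.

At staining, anti-HA could bind a native parasite protein, which secondary-only and single-label controls would not reveal. To shift the fraction appreciably, however, that binding would have to produce puncta comparable in brightness and number to the real ones. A well-established monoclonal at 2 µg/mL is much more likely to give faint, diffuse background. Staining the untagged parent would confirm this cheaply. Cross-adsorbed secondaries, well-separated dyes and the planned controls cover false overlap arising during detection.

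The measured fraction should therefore approximate the true fraction for the tagged protein, with no substantial bias expected in either direction. Overlap here means proximity within roughly 250 nm laterally, so it supports Golgi association without establishing that sortilin and ERD2 occupy the same cisterna.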